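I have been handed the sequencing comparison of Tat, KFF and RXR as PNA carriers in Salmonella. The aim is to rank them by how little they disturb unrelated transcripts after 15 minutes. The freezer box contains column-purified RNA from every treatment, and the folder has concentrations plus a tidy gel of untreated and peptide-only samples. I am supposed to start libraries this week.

First I need to learn how these cells were lysed. Hot formamide after Tat-PNA can leave 23S and 16S conspicuously shifted, even in column-purified RNA. That gel cannot reassure me, since free Tat does not cause the shift. I don't know whether read counts would suffer, but a carrier-specific artifact could bias my ranking.

So I will run every targeting and scrambled conjugate sample beside untreated RNA, at 70 ng each, on 6% polyacrylamide with 7 M urea and SYBR Gold staining.

If bands move, I will split fresh treated cultures between the old lysis and lysozyme, with miRNeasy columns throughout. Harvesting takes 10 minutes in RNAprotect Bacteria and 20 minutes at 21,000 × g and 4°C. The gentle arm gets 0.5 mg/mL lysozyme in TE, pH 8.0, for 5 minutes at room temperature with three vortexes, then 3.5 volumes of RLT and ethanol to 60%.

I expect alignment, although that expectation rests on one strain in dilute culture. If I get it, I will remake the whole set with lysozyme before building libraries.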